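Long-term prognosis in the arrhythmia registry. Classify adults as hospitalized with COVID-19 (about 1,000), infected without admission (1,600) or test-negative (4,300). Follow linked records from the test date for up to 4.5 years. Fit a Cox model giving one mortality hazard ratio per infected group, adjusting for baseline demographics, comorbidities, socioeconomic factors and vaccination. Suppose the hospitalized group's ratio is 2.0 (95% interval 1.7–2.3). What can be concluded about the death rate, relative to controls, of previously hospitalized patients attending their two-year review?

The deaths feeding this ratio start accumulating on the test date, so they include those during the acute admission, when mortality can be many times that of controls. The Cox model pools these with all later deaths into one coefficient, assuming a constant ratio. Patients attending a two-year review have left that period behind, yet its deaths remain in the estimate.

A rough illustration shows how much this matters. Suppose controls die at 5% a year, and 150 of the 1,000 hospitalized patients die acutely, which is plausible for people with arrhythmia. If the remaining 850 immediately returned to the control rate, about 160 would die over four years. That gives 310 deaths against roughly 160 expected for the time observed, a ratio near 2 with no lasting excess at all. The narrow interval offers no protection, because it describes only the precision of the pooled figure.

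The survivors are also filtered. Early deaths remove the frailest, while organ damage or unrecorded illness may keep risk raised in others. The single ratio cannot reveal the balance.

It therefore cannot be concluded that patients at their two-year review die at twice the control rate. Their ratio is probably well below 2.0, and whether it remains above 1 requires another analysis. Follow-up should be restarted at two years among those alive and under observation in every group, with adjustment as before. Separate ratios for the first 30 days, the rest of year one and year two would show how the excess changes.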